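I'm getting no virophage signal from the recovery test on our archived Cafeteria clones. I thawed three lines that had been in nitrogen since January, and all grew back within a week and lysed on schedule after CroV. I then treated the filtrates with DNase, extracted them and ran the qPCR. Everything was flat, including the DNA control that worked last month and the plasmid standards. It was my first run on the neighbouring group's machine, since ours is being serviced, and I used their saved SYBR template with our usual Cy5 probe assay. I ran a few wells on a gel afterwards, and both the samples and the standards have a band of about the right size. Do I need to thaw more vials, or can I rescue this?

Don't thaw anything yet. The machine almost certainly read the wrong channel, since a SYBR template collects green fluorescence and Cy5 emits in the far red. Flat standards with bands of the right size mean that the PCR worked but went undetected.

I'd try these in order:

- Open the run file and see whether Cy5 data were collected. Some instruments record every channel regardless of the template, in which case you can reassign the dye and reanalyse. Set the passive reference to none if your mix lacks ROX.
- If only green was recorded, rerun the remaining extracts. Confirm that the machine has a Cy5 channel and any calibration it needs, then enter your usual cycling programme with acquisition at the annealing/extension step. Run a few standards and a no-template control first.
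- If you kept the plate, read the unopened wells in Cy5. Cleaved hydrolysis probe stays fluorescent, so comparison with the negatives can give a provisional yes or no, though no Cq values.
- If the machine can't read Cy5, use your primers with a SYBR mix, no probe and a melt curve, or freeze the extracts until yours is back.

Should the standards stay flat with Cy5 correctly selected, try a fresh probe aliquot, as a degraded or omitted probe would also give bands without signal. If you've run out of extract, re-extract the leftover filtrate or infect the cultures you've already revived.

The sample bands are encouraging, but they don't yet prove recovery, because contamination or residual host DNA carrying integrated virophage would give the same product. Include a no-template control and, if you can, DNase-treated filtrate from uninfected cells. A signal well above both is what you want. Set up the rerun away from where you opened the wells for the gel, since stray amplicon could easily give you false positives.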